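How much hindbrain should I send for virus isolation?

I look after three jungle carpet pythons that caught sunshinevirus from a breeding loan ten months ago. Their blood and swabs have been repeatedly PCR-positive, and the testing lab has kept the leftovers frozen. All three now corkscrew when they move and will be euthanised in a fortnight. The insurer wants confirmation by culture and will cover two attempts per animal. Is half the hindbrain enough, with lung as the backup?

I would put both of those in formalin for histology. At this stage they can show striking changes and still grow nothing. Your best specimen is probably already at the testing lab, because snakes shed for months and you can pick their best day.

Ask for the qPCR loads of every oral-cloacal swab, and have each snake's highest cultured first. Include the earliest dates, since loads vary and tend to be lower after roughly seven months. Meanwhile, take several more swabs into buffered saline as extra candidates. Contamination is manageable if the lab vortexes and clarifies the fluid, passes it through a 0.45 µm filter, and adds antibacterial and antifungal agents to the medium.

For the other attempt, submit unfixed liver and kidney to be pooled, homogenised and clarified.

Request viper heart cells, weekly passages, checks for syncytia and qPCR of the supernatant, with uninfected controls. This advice comes from limited experience in carpet pythons, so keep spare fluid. Two negatives call for another high-load swab and do not clear the snake.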